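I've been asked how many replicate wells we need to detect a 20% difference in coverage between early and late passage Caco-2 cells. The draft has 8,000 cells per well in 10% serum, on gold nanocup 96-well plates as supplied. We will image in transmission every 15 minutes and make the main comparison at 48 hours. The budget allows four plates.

Before calculating anything, I notice that the signal comes only from what lies right against the sensor. When little of a sample enters a detector's working zone, background makes up more of each reading, and replication is an expensive way to compensate. With 8,000 cells relying on serum to grip the metal, I could get thin, irregular signals. I would then either demand too many wells or conclude that the passages don't differ.

Contact has to be settled first. A polyethyleneimine (PEI) layer can improve Caco-2 attachment and signal over bare gold, poly-L-lysine and collagen IV. Seeding 10,000 or fewer tends to give sparse signals, while 20,000 can give stable ones. The record across labs is uneven, so one plate goes to checking coatings and densities.

For the PEI wells and their blanks, I'll use 50 µL at 100 µg/mL for two hours at 37°C, wash twice with sterile water, and take baselines in warm medium. If the advantage holds, I'll calculate the well number from the scatter among PEI wells seeded with 20,000 cells.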